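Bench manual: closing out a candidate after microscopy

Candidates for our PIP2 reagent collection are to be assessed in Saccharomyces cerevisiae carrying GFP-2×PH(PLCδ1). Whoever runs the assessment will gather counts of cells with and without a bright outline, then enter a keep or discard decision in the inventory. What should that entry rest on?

1. Never discard on intact outlines in normal yeast alone. Even neomycin leaves those, although it reduces outlining when PIP2 is partly depleted.
2. Require a run in cells expressing myristoylated p110α, which provides that depletion.
3. Require vehicle for each strain's baseline, neomycin to show responsiveness, and kinase-dead cells to show whether depletion matters.
4. Describe depletion-dependent responses as compatible with less available PIP2. Sequestration remains unproven, as the probe might outcompete drug or depleted cells might leak or break more readily.
5. Enter "keep" whenever live cells respond.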